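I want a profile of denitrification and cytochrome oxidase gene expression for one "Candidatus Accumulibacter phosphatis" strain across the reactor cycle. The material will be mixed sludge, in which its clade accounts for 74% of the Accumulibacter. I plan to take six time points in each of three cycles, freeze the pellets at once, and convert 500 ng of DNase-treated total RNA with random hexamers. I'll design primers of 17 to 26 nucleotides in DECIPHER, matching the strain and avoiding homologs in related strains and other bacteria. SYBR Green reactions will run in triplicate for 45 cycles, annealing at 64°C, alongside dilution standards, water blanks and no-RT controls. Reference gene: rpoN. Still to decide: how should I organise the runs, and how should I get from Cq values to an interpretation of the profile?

I start by picturing a cell leaving the reactor. In a pellet it quickly runs out of oxygen, and bacterial messages turn over within minutes, so a long wait could make aerobic samples look anoxic. But a spin of about a minute followed by immediate freezing should cause little drift relative to phases lasting tens of minutes or hours. I would keep that interval constant and thaw directly into lysis reagent.

That cell also alternates between feast and famine, so I wonder whether rpoN stays steady. A twofold drift would matter for a twofold target change, but hardly for a tenfold one. With equal RNA inputs and little population change within a cycle, I can check this by plotting rpoN Cq against phase. Its primers need the same strain specificity as the targets.

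I would go ahead, reverse-transcribing all 18 samples together and running one gene per plate. Triplicate samples take 54 wells, six triplicate standards take 18, single no-RT controls take 18 and three blanks bring the total to 93. I would require a single melt peak, efficiency of roughly 90 to 110%, and no-RT signals at least five cycles later than their samples, treating anything beyond the lowest standard as unquantifiable.

Then I would convert Cq to copies using each gene's curve, divide by rpoN copies from the same cDNA, and express each ratio as a log2 change from that cycle's first time point. I would plot the three cycles and their mean against oxygen, nitrate, nitrite, acetate and phosphate. Repeated rises in denitrification transcripts when oxygen is scarce and nitrogen oxides are available, or in oxidase transcripts with aeration, would indicate regulation by those conditions. I would compare timing and fold change between genes, leaving claims about actual flux to the chemistry.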